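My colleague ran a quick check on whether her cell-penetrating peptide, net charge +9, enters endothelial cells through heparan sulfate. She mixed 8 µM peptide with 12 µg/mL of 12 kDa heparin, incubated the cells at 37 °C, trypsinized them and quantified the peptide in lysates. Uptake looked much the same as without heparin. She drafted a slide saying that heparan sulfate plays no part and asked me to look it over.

The slide goes beyond what one dose can show. Her heparin supplies 12/12 = 1 µM chains, so the peptide-to-chain ratio is eight. Each chain's capacity is roughly its charge divided by the peptide's, 55/9, or six.

She has assumed that bound peptide stays outside. Yet when peptide exceeds capacity, long chains can aggregate it and drive uptake up severalfold, apparently by endocytosis. Inhibition takes over as heparin becomes plentiful, so her flat result could lie at the crossover. The ratio cannot establish this, because scarce heparin inhibits in some systems and findings vary among labs.

The main repair is to test 0, 2, 4, 8, 16, 50 and 100 µg/mL before adding replicates. The top two doses provide at least three sites per peptide and serve as competition controls.

She should leave mixtures unspun and compare them with peptide alone by light scattering. A rise caused by aggregates should coincide with particles, disappear with 20-residue heparin, and turn into inhibition when both arms are run at 4 °C. The slide should say "unresolved" pending that series and a heparinase test.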